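**When more reagent gives less**

It seems natural that poor expression in primary endothelial cells should be cured with more plasmid. In practice the benefit is unreliable, probably because foreign DNA alerts innate defences that suppress the introduced gene. A reagent can thus stimulate a living cell to work against the reagent's purpose.

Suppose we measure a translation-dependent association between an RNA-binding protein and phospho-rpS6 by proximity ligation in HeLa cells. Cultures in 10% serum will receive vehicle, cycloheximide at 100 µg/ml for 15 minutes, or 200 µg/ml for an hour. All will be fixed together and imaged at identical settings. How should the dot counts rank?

The series increases exposure while the cells remain able to react, so the intended effect may be overtaken by an unintended one. Cycloheximide replaces the plasmid, and dots replace expression.

Expect vehicle and mild treatment to be similar, and the long treatment markedly lower. Reading that last arm as the best preserved would underestimate the association.

Elongation arrest does not guarantee retention of ribosome partners. Prolonged, strong cycloheximide, like emetine, induces eIF2α phosphorylation, and the initiation arrest this marks probably changes the association. The remedy is a gentler exposure. Preserve with the 15-minute treatment at 37 °C, verify baseline eIF2α phosphorylation by blotting, and treat the hour-long arm as a disruption control.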